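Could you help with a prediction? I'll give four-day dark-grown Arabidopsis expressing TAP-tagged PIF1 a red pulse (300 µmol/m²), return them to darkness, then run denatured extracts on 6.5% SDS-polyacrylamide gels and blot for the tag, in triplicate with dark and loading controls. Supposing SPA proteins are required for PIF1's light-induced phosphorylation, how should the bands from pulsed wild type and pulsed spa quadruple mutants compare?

Following PIF1 from seedling to blot, it starts in darkness as a relatively stable protein, giving one main band. Your pulse makes active phytochrome, which persists after the lights go off, so the reactions continue until harvest. In wild type, PIF1 gains several phosphates and migrates more slowly, but that same form is then ubiquitinated and destroyed. Some therefore moves into a high smear, and some disappears altogether.

That loss is the main risk, because it selectively removes the species you want to see. PIF1 can turn over within minutes, so a late sample could show only a weak, unshifted remnant in wild type. However, phosphorylation precedes destruction, and a modest pulse followed by prompt freezing should catch the intermediate. In the mutant, your supposition means that PIF1 never enters this route efficiently. If it were phosphorylated normally and merely escaped degradation, shifted protein would accumulate instead, so the blot can distinguish those explanations.

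During extraction, phosphatases could return the shifted form to the lower band, but grinding frozen tissue into hot denaturing buffer leaves them little opportunity and also recovers nuclear protein. At the gel, the tag's extra mass could compress the separation, although 6.5% acrylamide suits a multiply phosphorylated fusion of this size. A very large ubiquitin smear may transfer poorly, but the main bands should transfer similarly, and detection through the tag should be indifferent to phosphorylation.

I would therefore expect pulsed wild type to show a slower band or short upward smear that fades with time, while the pulsed spa quadruple mutant retains a stronger, more persistent band at its dark position, with little or no shift. Harvest under green safelight immediately and at roughly 2, 5 and 15 minutes, comparing each genotype with its own dark lane because starting abundance may differ. Collapse of the upper band with phosphatase would confirm its identity.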